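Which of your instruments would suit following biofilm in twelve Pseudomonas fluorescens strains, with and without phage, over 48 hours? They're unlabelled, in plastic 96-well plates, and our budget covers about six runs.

My pick would be an automated brightfield imager with temperature control and a 4x or 10x objective, since it follows unlabelled biofilm through ordinary plastic. I don't have instruments or a facility list of my own, so ask your facility for something like a BioTek Cytation, and check that one run can last 48 hours.

Twelve strains, with and without phage, in triplicate take 72 wells, leaving 24 for blanks and phage-only controls. I would spend the runs like this:

1. Use one as a pilot to settle focus, exposure and phage dose, trying multiplicities of infection of 0.01, 0.1 and 1 on a few strains.
2. Use three for biological replicates, with fresh cultures and a shuffled layout each time.
3. Keep one for adding phage to established biofilm at 24 hours, and one as a spare.

Start with 150 µL per well at an OD600 of about 0.01 in clear, flat-bottomed plates. Grow statically at 25 to 28 °C, since many strains grow poorly at 37 °C, and image every 30 minutes with fixed exposure. Put blanks around the edge where possible, and keep the lid slightly warmer than the plate to prevent condensation.

P. fluorescens often forms biofilm at the air-liquid interface, which images of the well bottom miss. Before booking, grow a bench plate and stain it with 0.1% crystal violet to see where yours accumulates, and spot-test the phage on all twelve strains. Stain each imaged plate at the end too, to distinguish attached material from sediment. Lysis may also clump cells that make no matrix, so if you can get a phage-sensitive mutant lacking matrix, pilot it with and without phage to see whether your analysis counts such clumps as biofilm.

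If most strains form rings or pellicles, stain parallel plates at 8, 24 and 48 hours instead, collecting pellicles separately. A plate reader is also a cheaper choice if you mainly want lysis and regrowth curves, although turbidity doesn't measure biofilm. Confocal is worthwhile only for the three-dimensional structure of a few stained strains in optical-bottom plates.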